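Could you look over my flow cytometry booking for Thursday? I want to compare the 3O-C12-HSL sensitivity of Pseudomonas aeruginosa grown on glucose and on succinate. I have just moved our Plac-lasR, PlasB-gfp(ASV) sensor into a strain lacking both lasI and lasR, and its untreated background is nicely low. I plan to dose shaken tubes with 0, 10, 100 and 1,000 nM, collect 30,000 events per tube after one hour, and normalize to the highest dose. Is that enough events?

A quick run could label both cultures insensitive when they simply lack receptor or have had too little time to brighten. More events would not help. Plac-lasR can fail to provide detectable LasR activity in this organism, and that would also give a low background.

Spend Thursday comparing your strain with a reporter-carrying ΔlasI strain, each with solvent or 1 µM signal for six hours. Keep the lasR-intact host unless yours clearly responds.

Next, sample low and high doses through at least six hours to choose an endpoint. GFP(ASV) can have a half-life near six hours, so it levels off and clears slowly. Measure its decay in buffer lacking nutrients and signal by fitting F(t) = A·exp(−kt) + background. The settling half-time is ln(2)/(k + µ), so record growth rate µ for every medium and dose.

Finally, space doses logarithmically from 1 nM to at least 10 µM. Normalize only to a confirmed plateau, add points near each midpoint, and report intensity alongside percent positive.

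Experience varies among laboratories, so let these controls decide for your strain.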